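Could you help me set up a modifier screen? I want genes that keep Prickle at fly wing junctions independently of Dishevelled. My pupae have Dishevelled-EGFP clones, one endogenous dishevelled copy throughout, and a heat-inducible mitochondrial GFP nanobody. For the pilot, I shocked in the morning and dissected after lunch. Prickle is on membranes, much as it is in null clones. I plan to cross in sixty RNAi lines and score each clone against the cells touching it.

A hit list from this design could mistake genes that bring Prickle back for genes that keep it there. Sudden Dishevelled removal can release Prickle despite the endogenous copy, and membrane staining can return within an hour. Nulls, which may have adapted, cannot validate your afternoon sample.

Before crossing anything, repeat the pilot. Shock for 90 to 120 minutes at 38°C, never longer, and dissect immediately and at hourly intervals. Run unshocked, heat-only and target-free nanobody animals alongside. Record membrane association and asymmetry separately.

Next, replace your denominator. Release can travel distally into untagged cells, so dividing by touching cells shrinks the effect. Place an identical membrane-free circle in successive cells on both sides, average each position per wing, and normalize where intensity reaches baseline.

Then screen each line uninduced, immediately after the shock, and after recovery. These samples distinguish baseline defects, altered release and failed return. Hold Dishevelled dosage constant, since two endogenous copies might buffer better. Retest hits with protease cleavage, establishing that tool's recovery time separately.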